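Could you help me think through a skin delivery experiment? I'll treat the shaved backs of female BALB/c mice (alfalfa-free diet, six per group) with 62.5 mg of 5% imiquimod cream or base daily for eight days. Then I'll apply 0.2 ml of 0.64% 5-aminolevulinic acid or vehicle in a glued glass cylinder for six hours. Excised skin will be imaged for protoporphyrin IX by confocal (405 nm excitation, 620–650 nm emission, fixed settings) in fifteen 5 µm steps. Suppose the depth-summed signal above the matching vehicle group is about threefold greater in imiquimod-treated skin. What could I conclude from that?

Skin fluoresces on its own under 405 nm light, and scale, thickened epidermis and endogenous porphyrins could make that background different after imiquimod. To explain your result, though, the extra background would have to appear only in animals given aminolevulinic acid. You subtract a vehicle group with the same pretreatment, imaged at the same settings, so the background of each skin type is already removed. The alfalfa-free diet also reduces chlorophyll-derived red fluorescence, and your window covers the protoporphyrin IX peak near 635 nm. Autofluorescence is therefore not a credible source of the threefold difference.

Aminolevulinic acid does not itself fluoresce in this window. It has to cross the stratum corneum, enter living cells and be converted through the haem pathway, so your signal reflects delivery and conversion together. The defective barrier of imiquimod-treated skin should admit more of this small, hydrophilic compound, and the thickened, proliferating epidermis provides more active cells to convert it within your stack.

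Provided the difference holds with the six mice per group as your replicates, you can conclude that imiquimod-inflamed skin develops about three times as much aminolevulinic acid-induced protoporphyrin IX fluorescence in its outer 75 µm or so after six hours. That is good evidence of greater photosensitiser accumulation in the superficial inflamed skin, and it is consistent with easier penetration, although the factor of three describes the product formed and is not a permeability ratio.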